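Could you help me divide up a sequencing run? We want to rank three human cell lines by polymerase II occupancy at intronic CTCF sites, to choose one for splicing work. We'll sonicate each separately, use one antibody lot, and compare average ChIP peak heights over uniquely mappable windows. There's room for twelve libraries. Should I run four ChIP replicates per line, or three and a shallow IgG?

Antibody variation would be most people's first concern, but your single lot covers that. I'm more concerned that you are measuring at structurally unusual places. If structure contributes to a score, the sample with the largest contribution can win without having more of what you want, and replication only makes that error more precise. Ecologists meet this in merged land cover maps, where scores reflect agreement between maps as well as vegetation, and poor mapping can look like habitat avoidance.

Your hidden contribution is DNA yield. CTCF sites can release extra DNA, probably because their chromatin is open, and you can't assume that the excess is equal across preparations. You could choose a line for how its chromatin breaks.

Input alone can rise two- to threefold at these sites, despite good mappability and flat IgG. So run two ChIPs and their two matched inputs per line, at similar depth. Profile both at the CTCF sites and at unbound, position-matched sites in the same transcripts, then test whether ChIP reads per input read differ. There may be no enrichment left to rank. If a line does exceed input, check for a dip in the denominator, and confirm occupancy by an independent assay before committing to it.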